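A setting shared by all candidates favours those that happen to work best near it.

In simulations of metal binding, one standard factor for scaling down charges serves magnesium reasonably but weakens calcium binding too much, probably because calcium holds on to more charge beside oxygen. Magnesium can then win a contest that it shouldn't.

In photochemistry, a DMSO-rich mixture keeps iridium catalysts dissolved but shortens the life of the organic catalyst deazaflavin, which attacks DMSO under light. Deazaflavin is consequently underrated for work in water. Both rankings partly reflect a background choice.

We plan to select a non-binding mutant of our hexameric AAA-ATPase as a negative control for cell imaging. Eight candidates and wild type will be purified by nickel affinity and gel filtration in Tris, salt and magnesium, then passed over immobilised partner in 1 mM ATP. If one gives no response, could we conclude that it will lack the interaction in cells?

Our background choice, equivalent to the factor or the solvent, is leaving nucleotide out of the purification. The screen could select the variant most sensitive to that omission, giving us a "negative control" that still binds in cells. A chemist can favour the solvent nearest the application, but we don't know which preparation better represents the cell.

A mutant that fails to bind after nucleotide-free purification can bind when purified with ADP, and a few minutes in ATP is no substitute. Before adopting a control:

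1. Divide each harvest, including wild type, before breaking the cells.
2. Purify in parallel with and without 1 mM ADP in all buffers.
3. Measure binding with final ADP equalised and the same ATP concentration in sample and running buffer.
4. Reject any candidate that binds in either condition.
5. Check the remainder in cells. If the interaction is essential, a true non-binder should fail to support growth.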